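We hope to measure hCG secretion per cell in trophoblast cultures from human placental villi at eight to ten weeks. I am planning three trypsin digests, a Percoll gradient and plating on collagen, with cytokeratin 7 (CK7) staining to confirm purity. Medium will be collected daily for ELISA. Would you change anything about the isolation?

Most people would stop early and trust CK7, as you propose. In early rhesus villi, however, digests 4–8 give over 90% CK7-positive, vimentin-negative cultures, versus roughly 40% for digests 1–3, with stroma near 1% in both. CK7 alone misses that difference.

Human villi may behave differently, so run eight rounds on one placenta, keeping those pools separate. Count viable cells after Percoll, plate equally, and co-stain CK7, vimentin and nuclei at 24 h. Adopt the late pool if it supplies enough cells and about 90% or more are CK7-positive and vimentin-negative. Otherwise, test individual rounds and pool the best.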